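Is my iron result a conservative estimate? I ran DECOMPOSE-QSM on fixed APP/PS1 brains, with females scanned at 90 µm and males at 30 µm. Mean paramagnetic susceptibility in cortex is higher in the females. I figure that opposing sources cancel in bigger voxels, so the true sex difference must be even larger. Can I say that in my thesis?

No. In this tissue, coarser voxels can raise the paramagnetic mean while lowering diamagnetic magnitude, so resolution alone could create your apparent iron excess. Crop the males' k-space to 90 µm at the same field of view. Repeat unwrapping, background removal, per-echo inversion and decomposition with kernels fixed in physical units, then compare the sexes at 90 µm. Averaging finished maps misses the reconstruction bias. Evidence on its size is thin, so measure it by comparing each male's 30 and 90 µm results.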